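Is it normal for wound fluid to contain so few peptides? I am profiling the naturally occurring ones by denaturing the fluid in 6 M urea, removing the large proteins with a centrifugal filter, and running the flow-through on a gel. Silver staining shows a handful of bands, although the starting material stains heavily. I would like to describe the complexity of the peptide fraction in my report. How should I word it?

Calling the fluid peptide-poor would attribute to the wound what may be a loss during preparation. Urea by itself gives poor peptide recovery through these filters, and the same filtrate will also underperform in a mass spectrometer.

Go back to one sample and take three 100 µL aliquots. Give each 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Keep one as the control, include RapiGest at 0.05% final in the second, and include trifluoroacetic acid at 0.1% in the third. The additives must go in before filtration.

After 30 minutes at room temperature, spin through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Wash with 100 µL of the matching buffer, pool, and silver-stain about 22 µL on a Tricine gel.

Extra bands with an additive mean that extraction was limiting. Pick your buffer by the number of unique peptides in LC-MS/MS. The evidence for this recipe is modest, so measure the gain yourself. Meanwhile, write only "bands recovered with urea alone."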